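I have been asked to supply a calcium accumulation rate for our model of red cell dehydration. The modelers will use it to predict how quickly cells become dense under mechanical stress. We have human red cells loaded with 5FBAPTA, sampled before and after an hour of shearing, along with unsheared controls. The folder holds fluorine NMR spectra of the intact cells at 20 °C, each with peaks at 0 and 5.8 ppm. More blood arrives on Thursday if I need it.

The natural first move is to integrate those two peaks and take the second as all the captured calcium. That would hand the modelers too low a rate. Roughly a third of the chelated calcium appears to sit in a complex with chelator and protein, probably hemoglobin, whose signal flattens into the baseline at 20 °C. My existing spectra therefore give only probable lower bounds on the bound fraction.

So I do need Thursday's blood. I will repeat the run with carbon monoxide-treated cells, wash them in calcium-free saline so that outside calcium cannot reach the chelator, and lyse them by freezing and thawing. Above all, I must record relaxed spectra at 37 °C and fit the broad peak near 7.3 ppm (P) alongside those at 0 (F) and 5.8 ppm (B).

Spiking with the chelator's potassium salt will give me C, the total chelator per liter of cells. Chelated calcium is then C × (B + P)/(F + B + P). Its rise per hour, compared with controls, goes to the modelers, labeled as net of pumping.

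Could I just scale up the old numbers? No, the one-third figure rests on thin evidence, so I should measure P myself.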